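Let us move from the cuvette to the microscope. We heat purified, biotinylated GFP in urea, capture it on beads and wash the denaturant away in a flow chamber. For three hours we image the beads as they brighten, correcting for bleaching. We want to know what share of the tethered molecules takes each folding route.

Brightening can also mean that a chromophore has just formed. Even without deliberate reduction, maturation typically supplies 10–20% of GFP recovery, at about 0.02 min⁻¹, so counting everything understates both folding shares.

Fit two folding exponentials plus a free third. Then, for each variant, repeat the denaturation with 5 mM dithionite and measure the reoxidation rate in aerated buffer. If it matches the third rate, set that amplitude aside and rescale the other two to total one. This evidence is indirect, so check whether oxygen-free buffer suppresses the late brightening.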